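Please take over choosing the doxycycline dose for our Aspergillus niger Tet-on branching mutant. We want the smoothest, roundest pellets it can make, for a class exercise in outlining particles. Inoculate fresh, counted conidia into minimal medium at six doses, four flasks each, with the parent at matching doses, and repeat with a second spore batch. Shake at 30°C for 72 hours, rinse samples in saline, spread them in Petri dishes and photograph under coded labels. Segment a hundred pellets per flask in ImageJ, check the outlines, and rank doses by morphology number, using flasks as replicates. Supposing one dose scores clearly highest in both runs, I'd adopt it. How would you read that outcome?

Over 72 hours, the inducer has to act on a culture that grows from a few spores' worth of material per drop to perhaps several grams per liter. Doxycycline can degrade during that time, and pellet interiors may experience different induction from their surfaces. That would matter if I were relating a fixed expression level to branching. Here, though, the choice is a starting dose that gives good pellets at harvest, so any decline is already part of the recipe being tested.

Oxygen probably penetrates only roughly 0.1 to 0.2 mm into a dense pellet, and sugar may be running low by day three. Either could alter shape, as could doxycycline itself. The parent at matching doses helps with attribution, but a smooth pellet serves the class whatever made it smooth. Counted conidia and a second spore batch address the more relevant worry that aggregation differs between inoculations.

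Next I ask whether the score rewards what you want. Morphology number combines area, maximum diameter, solidity and elongation, approaching one for a smooth circle. It could miss very fine hairs: at roughly 20 micrometers per pixel, a 1 mm pellet spans 50 pixels, while a 3 micrometer hypha is unresolved. However, the exercise concerns visible outlines, and checking the segmentation should catch merged pellets or clipped fringes. Scores could also bunch near one, but that would produce a tie, whereas you are supposing a clear winner twice. With an illustrative spread of 0.1 between pellets, a hundred gives each flask's mean to about 0.01, which seems ample.

I would read the outcome as identifying the best of the six doses for round, smooth outlines under these culture and imaging conditions. I'm fairly confident that the risk of a misleading choice is low for this purpose, so I would go ahead as planned and adopt that dose.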